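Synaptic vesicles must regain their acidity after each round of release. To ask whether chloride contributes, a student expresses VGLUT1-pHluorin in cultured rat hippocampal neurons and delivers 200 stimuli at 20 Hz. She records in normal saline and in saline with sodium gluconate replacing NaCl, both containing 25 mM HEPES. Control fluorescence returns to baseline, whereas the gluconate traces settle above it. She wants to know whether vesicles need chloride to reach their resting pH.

A recycling vesicle captures bath buffer, which its proton pump must titrate. In normal chloride this load hardly affects the endpoint, but in low chloride it can determine it. Equal HEPES is therefore an insufficient control. A plateau in gluconate with 25 mM HEPES can vanish with less HEPES or with non-buffering methanesulfonate.

Record in chloride, gluconate and methanesulfonate, each with 5 and 25 mM HEPES, changing solutions shortly before imaging. Identify GABAergic boutons with a luminal VGAT antibody and analyse them separately. Scale traces from baseline to the end of stimulation, then fit an exponential with a free plateau.

Because this decay includes endocytosis, measure acidification separately. Apply MES saline at pH 5.25 immediately after stimulation, image at about 5 Hz, and fit the decay of the protected fluorescence. An unstimulated quench gives background and exchange speed.

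If the plateau disappears while slowing remains, conclude that chloride speeds acidification and that the plateau depends on buffering. Evidence for this pattern is limited, so confirm it across all six solutions.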